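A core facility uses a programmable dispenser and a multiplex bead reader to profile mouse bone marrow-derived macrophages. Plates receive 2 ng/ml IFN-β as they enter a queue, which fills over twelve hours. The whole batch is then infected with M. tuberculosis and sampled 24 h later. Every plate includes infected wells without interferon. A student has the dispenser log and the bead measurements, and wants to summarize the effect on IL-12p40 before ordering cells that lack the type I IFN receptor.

**1. Can the student average all the treated plates?**

No, because queue position can determine the direction of the response. Plates dosed within about 2 h of infection should have reduced IL-12p40 and TNF-α. Plates that waited 8–12 h should have increased IL-12p40 and a smaller gain in TNF-α. Averaging could cancel two real effects. IL-10 rises in both groups, so it cannot predict the direction. She should use the log to group plates by the interval between dosing and infection.

**2. How should she program and analyze a confirming run?**

She should dispense IFN-β 12, 8, 4, 2 and 0 h before a common infection and keep a common harvest. Any washout must be consistent, or early exposure becomes confounded with continued exposure. For each interval, she calculates:

Fold change = concentration in treated infected wells ÷ concentration in matched untreated infected wells.

Independent runs provide the effect sizes and the interval at which fold change passes through one. A reversal requires both suppression at 0 h and enhancement at longer intervals within the same run. Her panel should include IL-10, TNF-α and IL-1β, whose suppression should fade by 12 h without reversing. To test IL-10 dependence, she repeats each interval with IL-10 signaling blocked and compares fold changes, because blockade itself raises the baseline.

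**3. What will that run leave unanswered?**

It will not predict receptor deletion, which removes the response to endogenous interferon and needs its own comparison with wild type. Without added IFN-γ, she should expect less IL-12p40, TNF-α and IL-10, but more IL-1β. Extra p40 also does not demonstrate bioactive IL-12p70 or protection in animals. Finally, support for the reversal is narrow, so a new dose, stimulus or cell type calls for a new series.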